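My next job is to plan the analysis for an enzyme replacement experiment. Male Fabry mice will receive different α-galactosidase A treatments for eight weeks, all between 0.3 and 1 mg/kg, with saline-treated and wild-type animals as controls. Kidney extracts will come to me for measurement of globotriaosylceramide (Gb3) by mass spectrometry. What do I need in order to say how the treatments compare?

Above all, I need Gb3 sorted by hydroxylation. Under these conditions the non-hydroxylated species fall, while those with one or two extra hydroxyls remain essentially at control levels, for reasons no one has established. I should expect about half the total to be left.

That fixed portion drags ratios toward one. Supposing half were fixed and two treatments left 10% and 30% of the rest, my totals would read 55% and 65%. So I can't take similar totals to mean equivalent treatments.

First I'll add an internal standard and acquire high-resolution positive-ion scans from m/z 750 to 1600, assigning protonated ions at 2 ppm tolerance. Ordinary d18:1/16:0 Gb3 goes in the non-hydroxylated class, and I'll look for each species' partners at one and two increments of 15.9949 Da.

Next I'll quantify against the standard, normalize to protein, and make three class sums per mouse. Each sum, and the total, gets divided by its saline Fabry mean and multiplied by 100. I also want each class's fraction of the residual. The wild types belong on the same plot, since even a healthy kidney has Gb3.

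The evidence behind this pattern is limited, so I'll re-sort my species by chain length and unsaturation and confirm that hydroxylation is what marks the persistent ones.

Should the hydroxylated classes prove minor, or drop along with everything else, the total will do. A lot of leftover non-hydroxylated Gb3 would send me to dose and delivery, though a high total alone wouldn't prove a delivery problem. If the hydroxylated pool is large and static, I'll list it separately. I can't promise better discrimination, but my first attempt will then be to compare treatments on the non-hydroxylated sum, together with the total.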